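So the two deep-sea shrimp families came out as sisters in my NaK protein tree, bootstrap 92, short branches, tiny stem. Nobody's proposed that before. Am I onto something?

Possibly, but my bet is that it's a quirk of this one gene. NaK is highly conserved as a protein, so a tiny stem may represent only two or three substitutions. A bootstrap of 92 says that this alignment favours the grouping fairly consistently, but not that it reflects the species history. If it's an ultrafast bootstrap, it's also below the usual threshold of 95.

The quickest check is to map the changes onto that stem and inspect those columns. If they fall in ragged ends or gappy regions, fix the alignment and rerun. Then analyse the underlying nucleotides, partitioned by codon position, since they carry much more variation.

That also helps test the next concern, convergence. The sodium pump is sensitive to pressure and temperature, so two deep-sea lineages could have acquired the same replacements independently. Support from third positions would be encouraging, provided they aren't saturated or similarly biased in GC content. Support confined to a few amino acids points to chance or convergence.

Short branches may also be left together by ancestral similarity when their faster relatives attract each other. Rank divergence independently of the tree by counting unique substitutions at otherwise invariant columns, using each family's slowest sequence. Drop the fastest and recount over a few rounds. If your two consistently rank slowest, rate alone could explain the pairing, even if it survives those removals, though they could still be true sisters.

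I'd also check for mixed paralogues by adding all the NaK copies you can find in related transcriptomes, and include each family's previously proposed relatives, especially shallow-water ones. Two families can look like sisters simply because their real sisters are missing.

If the clade survives, run an AU test in IQ-TREE against the best tree constrained to the conventional arrangement, using 10,000 replicates. If that arrangement isn't rejected, NaK can't settle the question. Either way, look for independent evidence in PEPCK, H3, 18S, 28S or published mitogenomes. Agreement among several unlinked loci that don't all share that rate pattern, ideally with a morphological character unrelated to depth, would be worth writing up. Until then, report it as a grouping recovered by NaK that needs testing.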